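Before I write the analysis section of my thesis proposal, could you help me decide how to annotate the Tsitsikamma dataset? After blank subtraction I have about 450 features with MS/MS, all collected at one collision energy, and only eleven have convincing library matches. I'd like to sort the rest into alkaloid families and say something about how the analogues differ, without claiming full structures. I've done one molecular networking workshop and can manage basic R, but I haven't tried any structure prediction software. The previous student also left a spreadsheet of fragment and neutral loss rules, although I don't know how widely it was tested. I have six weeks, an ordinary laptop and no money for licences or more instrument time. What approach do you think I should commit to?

I'd commit to feature-based molecular networking in GNPS2, supported by formula and class predictions from SIRIUS. Both are free for academic use, and much of the heavy computing happens remotely.

Spend the first week exporting from MZmine and merging adducts and in-source fragments. In the second, build the network, starting with a cosine of 0.7, five matched peaks and 0.02 Da tolerances, assuming high-resolution data. Anchor it with your eleven matches and published Tsitsikamma compounds. Use weeks three and four for SIRIUS and its CANOPUS classifier, allowing sulfur, bromine and chlorine. Treat the predictions as supporting evidence, since unusual alkaloids may be misclassified. That leaves two weeks for manual checks and writing.

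Test the spreadsheet in R against your matches and public spectra at similar energies, including unrelated compounds, and keep only rules that discriminate. Small losses are weak evidence. Drop any rule assigning N-methylation from methyl or methane loss alone, since methyl-free pyrroloiminoquinones can show both near 40 eV, apparently through core rearrangement. Reserve "putative N-methyl" for a reference spectrum match or a 14.016 shift in both precursor and core fragments within a family, remembering that the extra carbon could also be O-methyl, S-methyl or a side-chain remnant.

Assign a family only when two kinds of evidence agree, reporting library matches as Schymanski level 2 and supported families as level 3. Describe analogues by formula differences, such as an extra oxygen or bromine, without specifying positions, and expect many features to remain unassigned.

If sparse spectra leave the network fragmented, MS2LDA is a useful fallback for finding shared fragment patterns.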